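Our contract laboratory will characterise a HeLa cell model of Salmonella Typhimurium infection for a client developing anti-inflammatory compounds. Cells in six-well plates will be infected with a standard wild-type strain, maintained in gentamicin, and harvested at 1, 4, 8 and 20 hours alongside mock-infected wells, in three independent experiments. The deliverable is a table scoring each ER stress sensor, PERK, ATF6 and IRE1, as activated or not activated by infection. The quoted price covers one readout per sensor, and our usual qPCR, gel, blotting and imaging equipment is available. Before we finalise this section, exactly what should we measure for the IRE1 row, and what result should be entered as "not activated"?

A negative entry has to mean that the sensor stayed off. The customary readout, XBP1 mRNA splicing, could be flat for three other reasons: the response was missed in time, too few cells were infected, or IRE1 was engaged without producing much spliced message.

Four harvests between 1 and 20 hours cover invasion and intracellular replication, so timing is a modest concern. Dilution by uninfected cells affects any bulk measurement, but wild-type Salmonella invades HeLa cells efficiently, and the table describes the culture the client will actually use.

The third explanation survives. IRE1 is both a kinase and a ribonuclease, and splicing reports only the latter activity. Phosphorylated IRE1 can signal through TRAF2 towards JNK and NF-κB, and this need not track XBP1 processing, particularly with a pathogen that manipulates host signalling, although laboratories report mixed results on this point. A thapsigargin control would show that the splicing assay works without excluding such uncoupling during infection. Since the row names the sensor and the client studies inflammation, that false negative would matter.

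The single readout should therefore sit at IRE1 itself. JNK phosphorylation is unsuitable because invasion triggers it independently, and phospho-Ser724 antibodies can be unreliable on endogenous protein. A Phos-tag gel probed for total IRE1α uses existing equipment and gives the phosphorylated fraction regardless of changes in abundance. It is more demanding than PCR, so a negative needs a visible positive-control shift.

Measure the phosphorylated fraction of IRE1α by Phos-tag immunoblot, including a thapsigargin-treated control. Enter "not activated" only when no time point shows a reproducible increase over matched mock across the three experiments and the control shifts clearly. Confidence in this choice is moderate, since activation without XBP1 splicing is a credible risk, though unproven in this model.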